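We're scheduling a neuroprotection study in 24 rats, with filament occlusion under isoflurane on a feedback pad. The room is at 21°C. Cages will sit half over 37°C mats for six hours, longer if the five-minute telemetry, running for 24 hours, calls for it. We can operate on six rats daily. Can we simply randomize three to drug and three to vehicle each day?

Surgery followed by a cool room raises the question of what happens when artificial temperature support ends. An animal's own regulation probably lags behind waking, so it can lose heat if nothing replaces that support. Unwarmed rats at 21°C can reach about 34.5°C within roughly 45 minutes, even on vehicle, and neither fast anesthetic clearance nor stroke fever can be counted on to stop it.

That requires an unwarmed recovery, though, and your rats have a heat source throughout the vulnerable hours, with later dips covered too. Go ahead with four days of six rats. Randomize the order within each day, code the syringes, and include day as a block in the analysis.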